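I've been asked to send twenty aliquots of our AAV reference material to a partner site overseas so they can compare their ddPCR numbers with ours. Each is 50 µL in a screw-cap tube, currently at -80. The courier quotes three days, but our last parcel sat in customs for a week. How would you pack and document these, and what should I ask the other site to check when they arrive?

Ship on dry ice, packed for at least ten days, with a courier that will replenish it during customs holds. I'd send two lots of ten, the second after the first arrives safely.

- Put the tubes in a cryobox inside a leakproof secondary container with absorbent. Use a vented, qualified shipper with roughly 20 to 25 kg of dry ice, checking its rated hold time, and add a logger rated to -80°C.
- Have a trained shipper confirm the classification. Recombinant AAV often travels as UN3245, and dry ice needs UN1845, a Class 9 label and its net weight.
- Include a customs invoice, safety data sheet, certificate of analysis and any import permit or transfer agreement. Have their broker review these first, and dispatch on a Monday.

Ask the partner to:

- Photograph the remaining dry ice, confirm that all tubes are intact and frozen, and move them straight to -80°C.
- Send you the logger trace and hold off testing if it shows a thaw.
- Thaw each aliquot once, mix gently and spin down before opening.

Seal the tubes in a gas-barrier pouch, since CO2 can enter and acidify small volumes. Keep matched aliquots to test in parallel, and agree beforehand on primers, DNase and capsid treatment, a diluent containing poloxamer 188, and acceptance limits, because method differences often outweigh shipping effects.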